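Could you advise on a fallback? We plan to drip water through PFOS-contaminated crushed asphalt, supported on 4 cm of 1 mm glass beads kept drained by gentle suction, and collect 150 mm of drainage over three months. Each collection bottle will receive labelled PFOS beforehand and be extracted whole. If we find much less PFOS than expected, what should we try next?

Most people would suspect losses in the bottles, but your labelled standard corrects for those. I would look upstream, at the support that everything must cross. Large, supposedly idle surfaces collect dilute molecules. In single-molecule microscopy, protein stuck to the walls of tiny wells gets counted as real binding. Your beads could cause the opposite error, withholding PFOS from the count and making the asphalt look harmless.

In drained coarse sand, air-water interfaces hold PFOS back by something like 65 mm of drainage per centimetre. Beads need checking, but a similar figure would mean 260 mm, well beyond your run.

So first extract the beads with their pore water, and drip PFOS and bromide through a fresh bed at your working rate, without flooding it. If PFOS lags, try stainless mesh instead, or reduce the bed until its delay is under about 15 mm.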